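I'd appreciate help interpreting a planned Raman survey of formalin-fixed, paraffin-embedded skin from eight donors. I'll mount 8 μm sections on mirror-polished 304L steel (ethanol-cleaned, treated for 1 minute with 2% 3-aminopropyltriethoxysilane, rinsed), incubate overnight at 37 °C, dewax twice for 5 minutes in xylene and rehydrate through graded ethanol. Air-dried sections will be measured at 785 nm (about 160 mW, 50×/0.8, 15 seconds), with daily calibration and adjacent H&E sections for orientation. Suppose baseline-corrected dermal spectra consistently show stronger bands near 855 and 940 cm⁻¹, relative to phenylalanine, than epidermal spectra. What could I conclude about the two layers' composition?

Let's start with what the bands represent. Near 855 and 940 cm⁻¹ we have proline, hydroxyproline and backbone vibrations that are prominent in collagen, while phenylalanine near 1003 cm⁻¹ reports on protein more generally. Collagen is rich in proline and hydroxyproline and relatively poor in phenylalanine, so both halves of our ratio move in the direction expected for dermis against keratin-rich epidermis.

Now we ask what else differs between the layers. They could retain different amounts of paraffin after ten minutes in xylene, so we can't assume that wax cancels. But its strong bands lie near 1063, 1133, 1296 and 1440 cm⁻¹, with a weaker one near 890. Enough wax to distort both our bands would be obvious at those positions, making it an unlikely explanation.

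What about the mirror? The layers may dry to different thicknesses and scatter differently, so the signal gained by reflection needn't match. However, our bands are close together and share almost the same optical path, so that gain largely divides out. Interference would have to favour both collagen bands consistently across eight donors, despite varying thickness and a wide collection cone, which is implausible.

Finally, collagen fibres are oriented, and their band intensities depend on their angle to the laser polarisation. That can shift the ratio from spot to spot, but dermal bundles run in many directions, and the effect should be smaller than the contrast between collagen-rich and essentially collagen-free tissue.

We can therefore conclude that the dermis is richer in collagen, relative to total protein, than the epidermis, whose protein is mainly keratin and other cellular material. Accompanying bands near 815 and 1245–1270 cm⁻¹ would reinforce that assignment. The ratio is a relative measure of fixed, solvent-extracted tissue, so it doesn't give us absolute collagen concentration or native lipid and water content.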